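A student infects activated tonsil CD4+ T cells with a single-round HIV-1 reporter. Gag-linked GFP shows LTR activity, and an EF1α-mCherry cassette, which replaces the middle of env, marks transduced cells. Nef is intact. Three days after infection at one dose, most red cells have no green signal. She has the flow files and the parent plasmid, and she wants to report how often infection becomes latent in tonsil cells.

**1. What should she do before reporting a number?**

She should move the cassette downstream of the second tat and rev coding exons, near the env/nef junction, and accept losing Nef. Env must be disabled by a separate internal deletion, leaving the splice sites, Rev response element, polypurine tract and 3′ LTR intact.

Her present cassette lies in the tat/rev intron, where it can deplete both proteins without touching an exon. Scarce Tat weakens transcription, and scarce Rev limits export of the RNA encoding Gag-linked GFP. Both make cells look latent.

**2. How should she compare the old and new reporters?**

She should infect across several doses and calculate:

Active fraction = double-positive cells / all mCherry-positive cells.

This fraction rises with inoculum, probably because extra proviruses contribute Tat, so a single dose can mislead. She should plot it against the total percentage of mCherry-positive cells and compare overlapping ranges by Deming regression, which allows for error on both axes. Cultures should run beyond day five. Many early silent cells simply turn on late, whereas a Tat-starved reporter tends to stay dark.

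**3. How can she tell whether her construct was at fault?**

The evidence covers few reporters and laboratories disagree, so she needs her own check. She should transfect both reporters alongside the parent, measure spliced tat/rev relative to gag by RT-qPCR, and then measure tat and rev individually, since downstream insertion can also disturb their balance. Low RNA with a weak PMA/ionomycin response suggests a defect.

Next she should supply each protein separately in trans. Tat should raise the active fraction and flatten its dose dependence, while Rev should mainly restore GFP after stimulation. Rescue by an activator plus a histone deacetylase inhibitor cannot validate the reporter, because that combination can override Tat shortage. Finally, Nef loss might matter in primary cells, so any Nef-preserving alternative needs the same comparison with its parent.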